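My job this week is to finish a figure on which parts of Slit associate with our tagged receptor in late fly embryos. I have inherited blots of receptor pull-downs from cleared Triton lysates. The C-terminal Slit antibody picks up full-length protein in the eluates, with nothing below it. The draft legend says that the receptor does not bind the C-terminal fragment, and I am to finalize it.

Normally I would read this as no binding, but that assumes the fragment reached the input. Its absence would not measure cleavage either. For unknown reasons, labs find it either near 80 kDa without collagenase or near 40 kDa mainly after digestion, so I must check our preparation. I will probe inputs for both sizes and the N-terminal fragment, then blot dissociation medium, hot SDS pellet extracts, and dissociated cells with and without collagenase, including their supernatants, to test matrix retention. Binding remains untested until the input contains the fragment, and digestion might itself alter binding.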